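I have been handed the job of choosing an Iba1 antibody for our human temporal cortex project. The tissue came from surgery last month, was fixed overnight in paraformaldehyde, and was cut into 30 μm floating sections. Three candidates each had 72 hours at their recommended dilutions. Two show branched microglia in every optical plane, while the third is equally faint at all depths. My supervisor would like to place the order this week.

Before I drop the third candidate, is there any reason to think it had an unfair test? There would be if this brain had sat in fixative for years. Thick sections of such material can stain weakly, or just at their faces, after a single incubation, possibly because antibody is used up or slowed by cross-linking. Then I would give one or two more 72-hour rounds of fresh primary before deciding.

But this tissue was fixed overnight, so years of cross-linking are not in play. The images agree, since two antibodies reach the center and the third is no better at the surface than inside. Another week of incubations would address a problem I have no reason to suspect.

I will make the choice in the ordinary way. I will confirm that each secondary matches its primary, check that the no-primary sections are clean, and compare the two good candidates at the same settings for fine processes and signal over background. Then I will order the better one and keep our single incubation.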